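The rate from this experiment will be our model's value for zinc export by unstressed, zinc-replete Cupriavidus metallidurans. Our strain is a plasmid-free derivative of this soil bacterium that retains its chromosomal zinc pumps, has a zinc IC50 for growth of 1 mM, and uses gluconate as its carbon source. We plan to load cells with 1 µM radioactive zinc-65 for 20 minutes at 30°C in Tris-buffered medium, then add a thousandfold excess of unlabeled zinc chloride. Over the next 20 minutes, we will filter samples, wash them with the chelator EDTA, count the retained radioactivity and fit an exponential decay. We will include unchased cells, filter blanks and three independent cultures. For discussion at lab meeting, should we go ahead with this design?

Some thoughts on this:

A thousandfold excess over 1 µM is 1 mM zinc, which is the concentration that halves this strain's growth. A cold chase assumes that unlabeled material dilutes the tracer without changing the cell's behaviour. That is reasonable for a harmless metabolite, and might seem safe in a species famous for metal resistance, but much of that resistance lies on the plasmids our strain lacks.

Could the medium soften the dose? Gluconate and Tris both bind zinc weakly, so the free concentration will be below 1 mM. But they would do the same in a growth test, so if the IC50 comes from comparable medium, that protection is already counted.

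Nor is twenty minutes safely brief. Incoming zinc can displace tracer from binding sites and drive existing pumps harder almost immediately, and zinc-responsive exporters such as ZntA can be induced within minutes. Both would speed the loss of label, while dilution into a swelling internal pool could slow its fractional loss once the pumps saturate. We therefore could not correct the result, even though the curve might look convincingly exponential. Unchased cells would not supply the missing rate, since they keep taking up tracer, and three cultures would simply reproduce the bias.

The EDTA wash is less worrying. It should mainly remove surface zinc during a brief contact, identical at every time point, and filter blanks cover label stuck to the membrane. Radioactive decay is negligible too, given a half-life of 244 days.

We should change the chase before going ahead, because it very probably would measure export under zinc stress. Instead, we should quickly collect the loaded cells and resuspend them in a large volume of the same warm medium containing 1 µM unlabeled zinc, keeping total zinc unchanged. Removing the external tracer then limits reuptake without a zinc shock. As one precaution, we should measure total cellular zinc at the start and end, to confirm that the cells stay replete and steady while the label leaves.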